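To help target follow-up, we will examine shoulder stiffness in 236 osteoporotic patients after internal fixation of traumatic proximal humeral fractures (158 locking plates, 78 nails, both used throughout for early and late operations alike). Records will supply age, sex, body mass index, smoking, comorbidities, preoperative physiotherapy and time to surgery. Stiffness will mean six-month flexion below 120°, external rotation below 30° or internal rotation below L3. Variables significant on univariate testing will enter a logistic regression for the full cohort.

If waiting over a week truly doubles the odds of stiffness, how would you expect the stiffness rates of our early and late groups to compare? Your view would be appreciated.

Let's start inside the shoulder, with a fibroblast in the capsule. Within minutes of the fracture it is surrounded by blood and inflammatory signals. Over the following days, with the arm held still, it multiplies and starts laying down collagen. An operation after a week delivers a second injury to tissue that is already scarring. Is that state still there when we measure? At six months, capsular contracture commonly persists, although some shoulders will have loosened. Counting from injury or from surgery shifts our visit by only a week or two, which is small on that timescale.

Next we ask whether pooling plates and nails could mislead us. Our fibroblast experiences different dissection with each, and the implant may well affect stiffness. To hide or manufacture a doubling, though, it would need both a strong effect and a marked imbalance between the early and late groups. Both implants were used throughout for both timings, so we have little reason to expect that. We can include implant in the model, but pooling should leave the direction intact.

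We might also wonder whether worse fractures or frailer patients wait longer. Age and comorbidities are recorded, but fracture severity isn't, so some confounding could remain. That would most likely widen the gap, and it matters more for blaming the delay than for choosing whom to follow closely.

So we expect more stiffness in the late group, with an odds ratio near two but less than double the rate. If the early rate is p, the late rate is 2p/(1 + p). For illustration, 20% becomes 33%, 30% becomes 46%, and 40% becomes 57%. Across that range we would see roughly 13–17 more stiff shoulders per hundred late operations, or about 1.4–1.7 times the risk, which would justify closer follow-up of those patients.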